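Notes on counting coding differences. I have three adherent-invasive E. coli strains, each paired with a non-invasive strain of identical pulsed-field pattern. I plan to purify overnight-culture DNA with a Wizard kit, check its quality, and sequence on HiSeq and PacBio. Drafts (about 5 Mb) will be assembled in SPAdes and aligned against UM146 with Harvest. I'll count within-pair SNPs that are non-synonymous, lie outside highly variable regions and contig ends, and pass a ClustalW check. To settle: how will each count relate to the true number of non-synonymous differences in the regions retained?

Strains with identical pulsed-field patterns may differ at only a handful to a few dozen coding positions, so the question is whether errors are rare relative to that small signal. As a rough illustration, one wrong base per 100,000 in each 5 Mb draft gives about 100 false differences per pair. Even tenfold better accuracy leaves about ten, comparable to the plausible true number.

Deep HiSeq coverage removes most random errors, and PacBio reads help resolve repeats. However, SPAdes drafts can still collapse or misjoin similar prophage genes, insertion sequences and other paralogues. If the two assemblies represent different copies at one location, Harvest can report an apparent SNP. Excluding contig ends and highly variable regions removes some of these, but isolated errors within contigs survive.

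The remaining filters offer little protection. Roughly three quarters of random coding substitutions are non-synonymous, and ClustalW realigns the same assembled sequences, so it confirms a wrongly assembled base as readily as a real one. Missed true SNPs are unlikely to compensate, since well-covered, unique sequence is called sensitively.

Each count will therefore probably exceed the true number in the retained regions, possibly severalfold, and by different amounts in each pair. The counts should be reported as candidates. Mapping both strains' reads back to each site, requiring unique placement, normal depth and near-unanimous support on both strands, will remove many false calls. Locus-specific PCR and Sanger sequencing of both strains should then establish the confirmed count.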